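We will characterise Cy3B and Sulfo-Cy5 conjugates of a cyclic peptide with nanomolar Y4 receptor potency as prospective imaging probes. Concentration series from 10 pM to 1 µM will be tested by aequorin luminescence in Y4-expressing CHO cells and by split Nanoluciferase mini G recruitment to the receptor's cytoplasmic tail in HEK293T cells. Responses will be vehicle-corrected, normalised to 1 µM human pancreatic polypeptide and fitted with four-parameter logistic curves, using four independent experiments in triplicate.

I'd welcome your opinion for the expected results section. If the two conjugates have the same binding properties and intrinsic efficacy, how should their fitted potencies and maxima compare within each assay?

Both readouts emit blue light, so could the dyes dim them unequally? Both absorb weakly there, and even 1 µM across a few millimetres would remove roughly 1% or less. Energy transfer from Nanoluciferase to bound Cy3B should also be slight, because they sit on opposite sides of the membrane. Neither effect should appreciably alter the fits.

Within each assay, the conjugates share receptor density and signal amplification, so equal binding and efficacy should produce equal responses, although values may differ between assays. Expect overlapping curves within each assay, with the same EC50 and the same maximum relative to pancreatic polypeptide, within experimental error.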